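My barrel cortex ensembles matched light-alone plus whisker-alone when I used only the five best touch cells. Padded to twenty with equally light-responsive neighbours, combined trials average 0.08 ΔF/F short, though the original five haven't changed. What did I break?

Probably nothing. My best bet is that the fifteen additions really do sum differently. In layer 2/3, cells well driven by the contralateral whiskers tend to add the two inputs about linearly, while whisker-evoked inhibition pulls untuned and ipsilateral-preferring cells below the sum. That barely shows in calcium when a cell is quiet, then becomes visible once light gives it spikes to lose. Good touch cells are scarce, so neighbours matched for light response will be mostly untuned. If the original five still sum, the newcomers must average about 0.11 ΔF/F short each, a plausible size for this effect.

Next comes saturation of spiking or the indicator, though that is less likely if the newcomers have similar light responses and smaller touch responses. Selection bias is the other candidate: if you picked them using the same light-alone trials that enter your predicted sum, lucky noise inflates the prediction. The unchanged five argue against power dilution or general suppression from the larger ensemble.

Start with your existing data. Recompute combined minus light minus whisker plus blank for each cell, using trials that played no part in selection. If the gap vanishes, it was bias. Otherwise, compare combined directly with light alone in the fifteen. Falling below light alone points to suppression, since indicator saturation cannot do that. A shortfall confined to the largest predicted responses points to a ceiling.

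Next session, interleave the five, the fifteen and all twenty at constant power per cell, with all four conditions and about 30 trials each. Add a weaker light level for the fifteen, giving roughly half the response. Saturation should largely disappear there, while inhibition should persist, though the gap may shrink. If the fifteen fall short only alongside the five, suspect inhibition recruited by those touch cells. If it stays ambiguous, deliver a brief light pulse just before or about 20 ms after deflection, as inhibition should care much more about order than indicator saturation does.

Keep the two groups separate in your plots, and show the shortfall against independently measured touch responsiveness. Expect it to approach zero in the best touch cells, so avoid applying one correction to all twenty. That relationship may be your result.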